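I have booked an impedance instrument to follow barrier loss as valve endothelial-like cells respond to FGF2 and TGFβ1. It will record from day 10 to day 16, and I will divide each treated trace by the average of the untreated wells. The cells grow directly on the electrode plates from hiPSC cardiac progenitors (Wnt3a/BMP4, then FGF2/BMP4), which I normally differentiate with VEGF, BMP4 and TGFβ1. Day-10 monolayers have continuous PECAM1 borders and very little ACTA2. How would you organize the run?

Your ratio depends on the untreated wells remaining endothelial for six days, and neat borders on day 10 cannot promise that. After specification with BMP4 and TGFβ1, cells may slide into a mesenchymal state on their own, likely because both factors encourage it. If resistance then falls in both groups, the normalized curve will understate the response. Start a fresh differentiation with VEGF as the only specification factor.

First, coat the electrode plate and a companion imaging plate with Matrigel. Add day-4 progenitors at 100,000 cells/cm² in E6 with 100 ng/mL VEGF-165 and 10 µM Y27632, withdrawing the Y27632 after a day.

Second, give fresh E6 and VEGF every two days. Keep BMP4, TGFβ1 and FGF2 out throughout this stage.

Third, harvest companion wells on day 10 for RNA, staining and flow cytometry. GATA4, PECAM1 and NFATC1 should each mark a little under nine tenths of the cells.

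Fourth, start recording. Reference wells stay on the entire 100 ng/mL of VEGF, since stability on less is unknown. In treated wells, replace it with 100 ng/mL FGF2 and 50 ng/mL TGFβ1 in E6. Treat the companion plate identically.

Fifth, stain untreated companions along the way, for example on days 12 and 14. The onset of drift varies, labs do not all get the same result, and this recipe has had little testing across lines.

Finally, compare both day-16 groups with your day-10 material before dividing any traces. Reference cells should still form cobblestones with PECAM1 and nuclear NFATC1, and their COL1A1, POSTN, CDH2 and TWIST1 should not have climbed much. ACTA2 in roughly 15% of them is expected, against about half of treated cells. Plot the raw reference resistance too, because normalization hides its changes. If the reference cells have lost their identity, do not report the ratio as barrier loss from an endothelial baseline.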